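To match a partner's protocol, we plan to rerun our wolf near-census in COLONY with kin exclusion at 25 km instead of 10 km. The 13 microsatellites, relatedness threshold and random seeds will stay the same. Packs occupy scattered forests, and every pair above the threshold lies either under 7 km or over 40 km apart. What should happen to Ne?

Run-to-run noise is what people usually ask about, but you have fixed the seeds. Enlarging a filter does ordinarily call for thought, because it changes who represents the population. In densely genotyped wolves, this very step past territory scale can lower Ne by 35-45%, leaving it well under the pack count, even though theory suggests a rise.

The cause is unknown, but any explanation requires the wider rule to remove different animals. You have no qualifying pairs between 7 and 40 km, so both rules flag exactly the same ones, and COLONY will receive the same genotypes. Expect the same estimate, and go ahead with your partner's setting for this data set.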